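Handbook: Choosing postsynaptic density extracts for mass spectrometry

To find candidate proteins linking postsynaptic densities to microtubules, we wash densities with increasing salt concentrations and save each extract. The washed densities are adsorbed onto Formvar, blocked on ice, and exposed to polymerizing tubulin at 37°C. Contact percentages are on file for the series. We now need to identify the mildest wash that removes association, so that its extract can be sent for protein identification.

Formvar blocked only on ice can itself hold microtubules at 37°C. Densities stripped of their binding activity may therefore still appear contacted, leading you to submit the wrong extract.

1. Rerun the salt series before choosing. The filed percentages may be inflated by an unknown amount.

2. After cold blocking and rinsing, give every grid 15 minutes on 10% goat serum at 37°C, with protease inhibitors at 1:100. Rinse, then add tubulin. Serum can occupy any sites exposed by warming, whereas plain buffer leaves them available.

3. Test the treatment, because evidence for it is limited. Among sample-free grids, unblocked ones should carry microtubules, cold-blocked ones indicate the old background, and doubly blocked ones should carry almost none. Increase the warm blocking time if they fail.

4. Include size-matched latex beads with the same blocks to define chance contact, and confirm that unwashed densities exceed it.

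5. Submit the extract from the mildest wash that brings contacts down to the bead level. Its proteins are only candidates, and could contribute to either capture or nucleation.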